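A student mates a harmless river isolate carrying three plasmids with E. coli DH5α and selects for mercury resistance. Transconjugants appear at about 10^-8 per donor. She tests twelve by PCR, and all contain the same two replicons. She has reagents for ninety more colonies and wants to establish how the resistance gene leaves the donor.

When transfer is this rare, selection may recover rearranged plasmids, and the recipient can determine which ones appear.

**1. Should she type ninety more DH5α colonies?**

No, because they would share any bias of that host. She should mate about four independent donor cultures, each with counterselectable DH5α, HB101 and a non-K-12 strain. Even recA⁻ laboratory strains can yield different products.

**2. How should she score them?**

She should test 20–30 colonies per recipient, spread across matings, for the gene and every replicon, then compare plasmid structures with the donor's. Evidence for recipient effects is thin and varies between labs, so she must check by tabulating each host separately, adding another if they disagree.

**3. Does the low frequency mean that conjugation is inefficient?**

It need not. She should transform each product into one plasmid-free host, then mate it into a common recipient and its original recipient. A large jump suggests that a rare rearrangement preceded efficient conjugation. No transfer suggests a missing helper, which she can test with intact and transfer-defective versions.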